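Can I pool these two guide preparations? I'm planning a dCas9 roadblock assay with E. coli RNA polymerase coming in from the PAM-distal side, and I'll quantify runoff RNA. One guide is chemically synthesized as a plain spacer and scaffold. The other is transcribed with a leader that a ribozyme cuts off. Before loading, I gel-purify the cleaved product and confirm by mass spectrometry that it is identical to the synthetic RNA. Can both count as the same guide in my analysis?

Yes, count them as the same guide.

Extra 5′ sequence is a concern in your orientation when it is still on the RNA inside the bound complex. A six-base overhang that cannot pair with the DNA lets more polymerase get past from the PAM-distal side, so two guides can share a spacer and still block differently.

Your leader is gone before dCas9 ever meets the guide, and you confirm that directly. Bases that were cut off and purified away cannot affect the roadblock. There is no need to change the transcription construct or set up a special comparison for the leader.

Load equal amounts of each RNA, and keep dCas9 occupancy and reaction time consistent. Express runoff as a fraction of a reaction with no dCas9. Some runoff is normal, since even a plain guide gives only a partial block from this direction. Record the batch for each reaction as you would for any reagent, then pool the replicates and analyze them together.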